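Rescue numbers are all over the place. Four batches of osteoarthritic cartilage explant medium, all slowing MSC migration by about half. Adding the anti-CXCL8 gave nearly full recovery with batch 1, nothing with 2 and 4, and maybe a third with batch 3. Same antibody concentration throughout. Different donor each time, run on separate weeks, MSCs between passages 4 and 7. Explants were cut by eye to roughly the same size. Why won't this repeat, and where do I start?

Most likely the batches really differ. Different donors and explants cut by eye can give very different CXCL8 levels, so one antibody dose may cover batch 1 and be swamped in others. Alternatively, other factors may do the slowing in some donors. The similar inhibition doesn't mean the media are alike, since half could be your assay's maximum effect.

Start with a CXCL8 ELISA on all four. If batches 2 and 4 are highest, suspect too little antibody. If they are lowest, either CXCL8 isn't their main inhibitor or your dose removes too much. Some cells need a little CXCL8 to migrate, though your MSCs may not, so check whether the antibody slows them in control medium.

Then run all four on one day with one MSC lot at passage 4 or 5, because donor is currently confounded with week and passage. Use twofold steps from an eighth of your current antibody dose to eight times it, preincubated for an hour at 37°C. Include isotype, control medium at each antibody dose, and recombinant CXCL8 with and without antibody. If the batches now agree, the variation came from the cells or assay. If more or less antibody rescues, it was dose, so use the lowest that restores each batch without slowing the control. If 2 and 4 still resist while the recombinant control is blocked, dilute them and retest, then screen for other cytokines. CXCL8 mattering in only some donors would be a legitimate result.

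For future batches, use a biopsy punch, add medium per wet weight (say 1 mL per 100 mg), and freeze single-use aliquots.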